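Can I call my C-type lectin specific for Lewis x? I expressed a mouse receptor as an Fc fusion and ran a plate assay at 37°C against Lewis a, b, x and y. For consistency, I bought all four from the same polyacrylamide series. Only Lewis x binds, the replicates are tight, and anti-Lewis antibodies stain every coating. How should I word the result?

Writing "specific for Lewis x" now could make your receptor look more selective than it is. A real ligand can read blank on one carrier and bind on another, because spacer, core sugars, density and adsorption vary. Your antibodies may tolerate a presentation that your receptor cannot use.

Get all four as human serum albumin conjugates too. Coat both series side by side at about 10 µg/ml, verify coating, and titrate the fusion at 37°C and 4°C. Subtract the corresponding glycan-free carrier and rank glycans only within a series. Then check the pattern on fucosyltransferase-transfected cells against empty-vector cells. Confirm hits by preincubation with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

For each reproducible, specific hit, state the carrier and temperature. If the series disagree, show both and write "presentation-dependent". Reserve "no detectable binding" for glycans that fail in all four conditions with working controls, and write "unresolved" if the cells contradict that. Direct evidence for carrier effects is slim, so your original pattern may survive this check.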